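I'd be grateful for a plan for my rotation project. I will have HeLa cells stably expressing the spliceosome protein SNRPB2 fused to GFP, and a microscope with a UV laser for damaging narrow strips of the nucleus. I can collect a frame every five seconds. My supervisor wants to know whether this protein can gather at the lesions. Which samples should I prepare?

Most people would irradiate the line in normal medium and stop if the strip stayed flat. A clear response there would answer your question, but a flat one would be too little to go on. In U2OS, stable SNRPA1-GFP shows hardly any stripe until transcription or splicing is inhibited. That hasn't been established for SNRPB2 or HeLa, so use the same treatments to find out.

Prepare parallel dishes with vehicle, 50 μM DRB and 100 nM spliceostatin A, each added one hour before irradiation. Include GFP-only cells and use one laser setting throughout. Take a frame before damage and resume immediately afterwards. From background-subtracted values, divide the strip's fold change by the whole nucleus's fold change, and look for a rise above one that exceeds the noise in undamaged areas.

If this appears only with a drug, call it inhibitor-dependent recruitment of the fusion. If it appears nowhere, confirm damage by γH2AX staining and transfect transiently, aiming for two to four times the stable brightness. Report a stripe then as recruitment under transient expression, and another flat trace as no detectable recruitment.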